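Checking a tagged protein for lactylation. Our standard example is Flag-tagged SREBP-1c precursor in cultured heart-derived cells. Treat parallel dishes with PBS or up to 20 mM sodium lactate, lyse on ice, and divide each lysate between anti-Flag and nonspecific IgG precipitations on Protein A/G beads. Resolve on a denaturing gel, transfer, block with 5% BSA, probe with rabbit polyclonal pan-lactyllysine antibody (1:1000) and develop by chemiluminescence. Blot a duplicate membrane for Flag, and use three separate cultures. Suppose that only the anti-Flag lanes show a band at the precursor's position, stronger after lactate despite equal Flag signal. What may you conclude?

Start with what your comparisons cover. The IgG lanes account for material sticking to beads or antibody, and equal Flag signal accounts for the amount of precursor recovered. Neither tests what the lactyllysine antibody recognises, so acetyl-lysine deserves a thought. Its contribution would not necessarily cancel between dishes, because lactate can feed acetyl-CoA and influence deacetylases.

To explain your result, though, acetylation would have to rise on this protein and bind the antibody well enough to account for the increase. Lactyl-lysine has an extra carbon and a hydroxyl group, and these antibodies are normally selected to discriminate against acetyl-lysine. With lactate supplying the modification's own precursor, lactylation is the much likelier explanation. Competition with lactylated and acetylated peptides would settle it for an unvalidated lot.

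The treated dishes also receive extra sodium and up to about 40 mOsm, which a small volume of PBS does not match. That is a modest osmotic change with no obvious route to a substantial rise in lactylation. Equimolar sodium chloride would tidy up the comparison, but I would not expect it to reproduce the effect.

Finally, anti-Flag recovers binding partners that IgG does not, including potentially SCAP, which is fairly close in size. A partner would have to survive washing, overlap the Flag band and carry most of the signal. That is less likely than modification of the directly enriched protein, although a denaturing precipitation would be worthwhile if the bands align imperfectly.

You may reasonably conclude that the tagged SREBP-1c precursor is lactylated in these cells, as detected by antibody, and that sodium lactate increases the signal per unit of protein. The experiment does not establish the sites, the fraction modified, any functional consequence or the behaviour of endogenous protein. Mass spectrometry would be the next step for confirming and locating the modification.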